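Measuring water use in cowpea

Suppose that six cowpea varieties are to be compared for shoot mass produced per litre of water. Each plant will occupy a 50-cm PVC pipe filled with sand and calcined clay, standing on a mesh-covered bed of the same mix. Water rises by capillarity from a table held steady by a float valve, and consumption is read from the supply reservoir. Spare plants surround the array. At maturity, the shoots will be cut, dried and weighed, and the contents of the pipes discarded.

Fit every pipe with a polyethylene sleeve before filling it. Because sleeves help in extracting roots, they seem unnecessary for a shoot harvest. However, soybean in this arrangement can grow stunted and shallow-rooted in bare PVC, even with ample water. The cause is unknown, and cowpea may respond differently. Keep the sleeves unless replicated lined and unlined pipes give you similar shoot mass and rooting depth.

Leave each sleeve open below so that the mix touches the mesh, and tap the pipe as you fill. Line the surrounding pipes too, because undersized border plants cast less shade.

Before committing to a clay product, raise cowpea to maturity in the intended mix of 60% granitic sand and 40% calcined clay by volume. A clay can conduct water well yet leave plants with necrotic leaves or kill them early, so moisture readings cannot establish its suitability.

Water use equals the fall in reservoir level multiplied by the reservoir's cross-sectional area. Exclude about four days after any water table adjustment. After harvest, confirm that water loss is negligible and inspect rooting depth in a few pipes.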